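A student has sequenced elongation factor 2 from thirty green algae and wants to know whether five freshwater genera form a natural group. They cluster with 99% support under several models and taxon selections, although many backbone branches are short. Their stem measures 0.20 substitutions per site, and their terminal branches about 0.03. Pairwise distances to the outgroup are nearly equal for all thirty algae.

Shared residues are either retained from a distant ancestor or acquired later. Retention falls roughly as exp(−d), where d is accumulated change per site. It can therefore falsely unite taxa with unusually small d when their stem offers little signal, which would call for ranking divergence and repeatedly removing the fastest sequences.

Here, equal outgroup distances imply similar d throughout, so there is no slow subset to be left behind. The stem also represents about twenty changes per hundred sites. Accept the five genera as a clade, with the ordinary caution owed to one gene.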